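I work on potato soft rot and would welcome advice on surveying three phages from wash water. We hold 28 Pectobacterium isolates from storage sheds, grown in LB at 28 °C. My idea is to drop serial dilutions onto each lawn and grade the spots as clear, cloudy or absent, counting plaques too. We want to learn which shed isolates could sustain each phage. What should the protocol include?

Plan a follow-up for cloudy spots that never resolve into plaques. With several phages of clinical Klebsiella pneumoniae, a minority of isolates behaving that way raise the titre in liquid culture. Plates alone misclassify them. Whether Pectobacterium does likewise is unsettled, so check each such pair directly.

Grow the isolate to exponential phase in LB, add one phage per ten cells, and titrate immediately. Shake for 24 hours at 110 rpm. The Klebsiella test uses 37 °C, but your usual 28 °C is a sensible adaptation. Then filter out the bacteria and titrate on the propagation strain.

In parallel, incubate phage in plain medium to reveal drift, phage with its propagation strain to confirm that the run works, and the isolate by itself. If that last flask produces plaques, identify the progeny before scoring.

Look for gains that survive independent repeats and exceed drift and measurement error. Their source could be the stock as a whole, a rare variant or a resident prophage, so describe them simply as amplification in broth. Put those isolates on their own host list, and leave off those showing no gain under your conditions.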